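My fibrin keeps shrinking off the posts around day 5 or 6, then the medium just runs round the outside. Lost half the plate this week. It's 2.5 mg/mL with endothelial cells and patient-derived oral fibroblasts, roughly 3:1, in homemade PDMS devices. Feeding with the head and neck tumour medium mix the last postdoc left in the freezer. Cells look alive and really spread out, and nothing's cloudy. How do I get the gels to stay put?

Most likely the fibroblasts are pulling the gel off the PDMS, helped by fibrin breakdown. I would make three changes together:

- Cut the fibroblasts to about one per ten endothelial cells to reduce the pull.
- Anchor the gel by coating the channel with 1 to 2 mg/mL fresh dopamine in 10 mM Tris, pH 8.5, for an hour, then rinsing and drying.
- Add aprotinin at 100 KIU/mL to the gel and medium to slow digestion.

Run a few chips without the inherited mix, which could be driving both problems. If it contains half or more tumour-conditioned medium, also try a third or less, since strong mixes may encourage detachment and spoil perfusion. Dense, shrunken gel suggests contraction, while thinning or holes suggest digestion. If it still detaches, try 4 to 5 mg/mL fibrin or put the fibroblasts in a separate channel.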